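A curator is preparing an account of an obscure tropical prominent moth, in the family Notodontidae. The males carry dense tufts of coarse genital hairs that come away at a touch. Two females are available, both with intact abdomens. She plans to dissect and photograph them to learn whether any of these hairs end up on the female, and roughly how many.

Consider what a finished preparation shows. If a female has pouches containing loose setae, nothing anchors those setae. Extending her segments deforms the pouch walls and can force the contents out, and cleaning removes more. Therefore:

Setae finally seen = setae present after maceration − setae expelled by extension − setae cleaned away.

The curator wants the starting amount, but a final photograph gives only the remainder. Since extension may remove most of the load, full and nearly empty pouches can end up looking alike.

The starting amount must therefore be recorded directly, by photographing the submerged, retracted tip dorsally and ventrally before brushing or flushing. The expelled portion is recovered by extending slowly and collecting each side's discharge in a labeled vial. Identical views taken afterward show the remainder and the pouch walls. Cleaning comes last.

Origin is judged by comparing setal length, thickness and shape with both sexes and seeking sockets in the pouches. This requires separate dishes and tools for each sex.

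The reasoning rests on scant evidence from Mimallonidae, so her paired photographs must show whether it holds here.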